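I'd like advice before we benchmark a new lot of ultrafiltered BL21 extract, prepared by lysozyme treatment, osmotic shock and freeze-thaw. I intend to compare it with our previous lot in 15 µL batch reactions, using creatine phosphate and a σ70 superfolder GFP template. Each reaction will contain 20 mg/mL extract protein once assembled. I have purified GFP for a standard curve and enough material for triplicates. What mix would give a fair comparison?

Use your standard mix for both lots, with 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. A workable base is 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and 14 mM magnesium acetate.

The nucleotide dose needs raising when the assembled reaction is rich in extract. Near 80 mg/mL protein, the ordinary dose gives only about a fifth of the dilute yield, and twice the dose is the default. Your reactions will sit at 20 mg/mL, where that loss does not arise. Ultrafiltering the stock does not change this, and extra nucleotides would inhibit your reactions.

Assay the protein in each stock, leaving RNA out of the figure, and calculate the volume that brings each lot to the same final level. Run the triplicates side by side with one template preparation, plus a blank without DNA for each lot. Subtract the blanks and convert fluorescence to yield with your standard curve.

Accept the new lot if it matches the old one within your usual tolerance.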